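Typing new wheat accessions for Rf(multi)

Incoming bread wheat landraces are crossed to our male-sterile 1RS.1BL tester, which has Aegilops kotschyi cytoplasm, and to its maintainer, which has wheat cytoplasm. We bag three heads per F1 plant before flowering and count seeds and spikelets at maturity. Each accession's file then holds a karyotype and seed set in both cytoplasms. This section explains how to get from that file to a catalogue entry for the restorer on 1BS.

1. Mark any nearly sterile testcross as provisional if the accession has 1BS. Functional alleles can fail in the F1 and restore in the next generation at an unchanged dose. Fertility in wheat cytoplasm cannot show that 1BS is responsible.
2. Put maintainer pollen on the sterile F1 before assigning any allele. This is the essential step, because it retests the accession's 1BS while preserving the cytoplasm.
3. Retain 1B + 1RS.1BL progeny, using banding or markers. The other half or so lack the arm and would drag down the average.
4. Bag and score each plant, so that stray pollen cannot mimic restoration. Include the tester, a single-dose restorer and wheat-cytoplasm controls to reveal bagging or growing problems.
5. Catalogue the allele as functional if seed set approaches the single-dose control. Expect about 2 seeds per spikelet, since one copy gives roughly two thirds of full fertility.
6. Require continued sterility in later backcrosses and with a second tester before writing "nonrestoring". Recovery is more likely, but the supporting evidence is slight.
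7. Test any planned hybrid directly, because restoration can differ between backgrounds.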